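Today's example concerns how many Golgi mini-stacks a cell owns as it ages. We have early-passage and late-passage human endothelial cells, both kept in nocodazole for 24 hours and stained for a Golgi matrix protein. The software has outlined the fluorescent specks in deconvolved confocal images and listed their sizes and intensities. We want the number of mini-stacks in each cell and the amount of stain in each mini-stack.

Counting specks will shortchange you, because around half may be two stacks stuck together. Your count would then be a third too low, and your signal per stack about 50% too high. So use length as a ruler. Divide each speck's long axis by the single-stack length, roughly 0.6 micrometers, and round, with a minimum of one. Add those numbers to get the cell's stack count, then divide the summed signal by it. Not every lab sees the same pairing, so measure its frequency at both passages and check some pairs by super-resolution imaging.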